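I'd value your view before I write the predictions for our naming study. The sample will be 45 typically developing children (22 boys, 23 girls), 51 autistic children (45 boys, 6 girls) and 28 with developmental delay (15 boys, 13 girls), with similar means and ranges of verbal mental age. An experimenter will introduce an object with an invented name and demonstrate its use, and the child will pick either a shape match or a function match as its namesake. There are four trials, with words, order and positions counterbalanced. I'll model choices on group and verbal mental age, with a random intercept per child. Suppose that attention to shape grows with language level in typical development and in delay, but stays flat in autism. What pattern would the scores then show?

You would see a group by verbal mental age interaction. Shape choices would rise with verbal mental age in the typical and delayed groups, while the autistic children's line would stay roughly level. If the groups start out alike, the gap would be small at low language levels and widest at the top.

As an illustration, the two comparison groups might climb from about two shape choices out of four to three or more, while autistic children stay near two. Flat needn't mean at chance, though, as your supposition fixes only the slope.

I do pause over the autistic group being 88% boys, against about half in the others. Could that produce the pattern? A simple tendency for boys to favour function would shift the line's height without flattening it. To mimic your result, boys would have to gain almost no shape preference as their language grew, with girls driving nearly the whole rise in both comparison groups. That is implausible, since the shape bias develops in both sexes, so I wouldn't alter the prediction.

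Your model does need the interaction term, because the two main effects alone would force parallel slopes. Centre verbal mental age and predict positive slopes for typical development and delay, with a smaller, near-zero slope in autism. With four trials each, individual scores will be noisy, and the delayed group's slope will probably be the least precise.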